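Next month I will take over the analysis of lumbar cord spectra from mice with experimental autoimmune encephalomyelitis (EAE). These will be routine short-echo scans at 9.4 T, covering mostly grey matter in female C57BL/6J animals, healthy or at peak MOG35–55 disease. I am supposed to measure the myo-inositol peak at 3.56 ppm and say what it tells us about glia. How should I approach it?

I have to remember that much of this peak in cord is glycine, whose fitted level rises by around 30% at peak EAE. Myo-inositol may rise as well, but it cannot be fitted reliably in most sick animals, so the peak alone cannot prove gliosis.

I will fit both compounds, compare residuals with and without glycine, and check the correlation between their estimates. If glycine improves the fit and is reliable and separable in both groups, I will attribute the increase to it as probable. Otherwise, I will report glycine plus myo-inositol.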